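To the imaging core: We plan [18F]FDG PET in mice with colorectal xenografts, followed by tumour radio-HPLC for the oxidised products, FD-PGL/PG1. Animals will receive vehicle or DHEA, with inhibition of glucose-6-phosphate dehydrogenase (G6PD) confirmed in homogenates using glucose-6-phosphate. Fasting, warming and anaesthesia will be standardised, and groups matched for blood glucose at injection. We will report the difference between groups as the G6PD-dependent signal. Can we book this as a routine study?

From the core: Variable blood glucose is what usually troubles FDG comparisons, and your matching covers it.

Our question concerns the link between your confirmation and your readout, which use different substrates. An enzyme inhibited towards one compound is not necessarily inhibited towards a close relative. In living tissue, a drug can also shift precursor delivery and product loss, so the difference between groups need not measure its target's contribution.

Your homogenates will report on glucose-6-phosphate, while the tumours' radioactive products come from FDG-6-phosphate. In cultured cancer cells, DHEA can at least double uptake and raise FD-PGL/PG1, although G6PD knockdown lowers that metabolite. This is unconfirmed in animals, and reports from other groups are mixed. Should your tumours respond that way, brighter images could be misread as greater pentose phosphate flux, or as proof that G6PD contributes nothing.

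Please check the parent line before booking, since your homogenate assay cannot forecast the direction of the tracer response. Run lysates with each substrate at 30 mM and NADP+ at 0.6 mM, with and without DHEA, following 340 nm. Compare DHEA and G6PDi-1 in cells labelled for an hour in 1 g/L glucose. Even if they agree, knock down G6PD and hexose-6-phosphate dehydrogenase separately, with immunoblots at about 72 hours. If drugs and knockdown diverge, build the animal comparison around verified knockdown tumours, and describe any DHEA arm simply as a drug response.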